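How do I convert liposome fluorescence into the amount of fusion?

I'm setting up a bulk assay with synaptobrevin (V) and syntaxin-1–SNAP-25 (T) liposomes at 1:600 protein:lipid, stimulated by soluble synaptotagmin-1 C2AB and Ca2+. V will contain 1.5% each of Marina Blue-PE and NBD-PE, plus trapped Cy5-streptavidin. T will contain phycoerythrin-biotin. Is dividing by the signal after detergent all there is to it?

Most people normalize one labeled pair to detergent and stop, but that number depends on where the probes sit. With C2AB and Ca2+, moving them to the opposite liposomes lowers both signals, the lipid one sharply. Even leakage-protected content mixing is affected, and the cause is unsettled. With Munc18-1, Munc13-1 C1C2BMUNC2C, NSF, αSNAP and Ca2+ together, the orientations nearly agree, but that isn't your reaction.

1. Prepare four batches. Two are the ones you describe. The others are T with both lipid dyes and Cy5-streptavidin, and V with phycoerythrin-biotin. Match size, protein content and probe loading between orientations.
2. Mix each pair at 0.25 mM lipid per population. Include 5 µM external unlabeled streptavidin to capture leaked phycoerythrin-biotin.
3. Monitor lipid and content mixing together, in both orientations, under every key condition. Lipid mixing by itself never demonstrates fusion.
4. Calibrate FRET against dye density in V and T membranes, from 1.5% of each dye down to 0.5%. Expect comparable curves, which rule out different FRET efficiencies as the explanation. At 1.5%, a complete round of fusion gives only about 20% of the detergent signal, so percent of detergent is not percent fused.
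5. Repeat any disagreement with a fresh preparation.

Don't count on equalizing the two content probes as a cure. Reducing Cy5-streptavidin from 8 µM to match 4 µM phycoerythrin-biotin may narrow the content gap, though the support for that is loose and unquantified. Expect some content gap and a large lipid gap to remain.

Running both orientations shows you the asymmetry without removing it or telling you which to believe. If both signals agree within batch variability and content mixing confirms fusion, use one calibrated orientation for that condition. If the gap returns, as you should expect here, report both and treat neither as the extent of fusion.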